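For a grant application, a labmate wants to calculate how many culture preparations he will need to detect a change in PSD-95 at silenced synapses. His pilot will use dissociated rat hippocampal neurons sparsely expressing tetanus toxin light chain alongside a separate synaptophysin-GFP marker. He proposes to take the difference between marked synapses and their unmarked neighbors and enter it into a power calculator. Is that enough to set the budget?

The effect size rests on neighbors being called active just because they are unmarked. In such cultures, GFP is undetectable in many terminals that have no intact VAMP2, the release protein the toxin attacks. Including silent neighbors would understate a real effect and inflate the calculated sample size.

The pilot should compare marked synapses in toxin cultures with marked synapses in marker-only sister cultures, infected and imaged at equal ages. Although not a demonstrated improvement on neighbors, this ensures toxin-free controls. He should base the budget on that difference and its variation between preparations.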